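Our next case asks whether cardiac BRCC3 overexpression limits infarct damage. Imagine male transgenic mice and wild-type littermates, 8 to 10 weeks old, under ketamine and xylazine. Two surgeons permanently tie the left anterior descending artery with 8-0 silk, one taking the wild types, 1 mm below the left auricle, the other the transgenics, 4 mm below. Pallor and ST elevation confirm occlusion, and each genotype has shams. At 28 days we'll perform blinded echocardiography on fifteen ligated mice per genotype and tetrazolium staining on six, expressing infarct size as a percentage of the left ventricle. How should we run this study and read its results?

We first need to consider what sets infarct size. After permanent occlusion, most of the muscle supplied beyond the tie dies. A ligature 1 mm below the auricle cuts off much of the anterior wall and apex, whereas one at 4 mm, on a ventricle only roughly 7 mm long, spares the upper branches and produces a much smaller apical infarct. We would therefore expect the transgenics to have smaller infarcts and better ejection fractions even if BRCC3 did nothing.

Our safeguards do not remove that bias. Pallor and ST elevation confirm ischaemia without showing that the territories are equal, the shams have no infarct, and blinded echocardiography will faithfully measure a difference created at surgery. Expressing infarct size as a percentage of the left ventricle does not correct for how much muscle was put at risk. Because genotype, surgeon and ligation site coincide completely, we cannot separate them statistically afterwards.

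We should change the design before operating. We will use one landmark for all mice, say 2 mm below the auricle, and have each surgeon operate on equal numbers of both genotypes in random order, blind to genotype. We can check that areas at risk are comparable by dye perfusion in an early subset, and record all deaths. Only then could we read smaller scars and better function at 28 days as protection by BRCC3. As planned, the study cannot tell us whether it protects.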